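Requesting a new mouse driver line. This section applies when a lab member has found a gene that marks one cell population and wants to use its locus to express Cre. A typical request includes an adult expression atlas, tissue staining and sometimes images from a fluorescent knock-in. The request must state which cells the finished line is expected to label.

Check the gene's earliest developmental expression before writing that prediction.

1. Tabulate expression separately for oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implantation and early post-implantation stages. Pooling or skipping stages hides short pulses.
2. Do this even if a direct reporter looks perfect, because it shows recent expression while recombination is inherited. Tnfrsf17 (BCMA) marks only antibody-secreting cells in adults, yet fires in 4- to 8-cell embryos, and its constitutive Cre labels the whole mouse.
3. If early transcripts appear, plan for broad or mosaic labeling. No threshold is established, so only a cross will settle it.
4. For such loci, prefer a direct reporter or validated, adult-induced CreERT2 with uninduced controls, to avoid recording embryonic expression.
5. Examine blood and non-lymphoid tissue in the first reporter litter, including Cre-negative pups, before expanding. Broad signal only in carriers points to embryonic activity. Signal in noncarriers points to parental germline recombination or maternal carryover.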